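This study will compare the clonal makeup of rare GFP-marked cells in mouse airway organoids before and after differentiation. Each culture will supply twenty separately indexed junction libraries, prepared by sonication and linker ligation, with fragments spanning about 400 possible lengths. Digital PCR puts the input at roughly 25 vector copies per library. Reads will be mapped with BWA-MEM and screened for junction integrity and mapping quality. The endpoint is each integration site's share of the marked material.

Abundance will be estimated from distinct shear lengths. This measure understates dominant clones when their molecules outnumber the available lengths, in which case molecular tags or even raw reads can be more accurate. With about 25 vector copies per library, however, even a clone supplying every copy would leave most lengths unused.

We will therefore count lengths per site within each library, apply the standard maximum-likelihood correction for occasional coincidences, and sum across libraries. Each site's total will be divided by the total for all sites. Tagged linkers are unnecessary.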